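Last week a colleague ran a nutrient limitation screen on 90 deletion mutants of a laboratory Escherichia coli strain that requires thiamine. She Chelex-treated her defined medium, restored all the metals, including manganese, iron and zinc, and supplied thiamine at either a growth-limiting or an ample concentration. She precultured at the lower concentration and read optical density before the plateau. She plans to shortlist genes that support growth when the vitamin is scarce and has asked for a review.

Her design is sound. Restoring metals becomes a concern when screening for manganese scarcity, where even 1 µM iron can rescue a mutant, possibly by substituting in enzymes. That situation calls for omitting manganese, iron and zinc together and returning each separately. Here the scarce nutrient is thiamine, whose cofactor role no metal can fill. Withholding metals would only introduce another shortage. She should keep her medium, divide mutant by parent blank-corrected density in each condition, and shortlist strains whose ratio is low with limited thiamine and recovers with ample thiamine.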